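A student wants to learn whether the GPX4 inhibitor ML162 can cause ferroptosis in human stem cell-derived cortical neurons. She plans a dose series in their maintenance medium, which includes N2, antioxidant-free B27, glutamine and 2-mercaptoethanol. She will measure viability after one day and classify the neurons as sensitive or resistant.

**Would survival establish resistance?**
No. Mercaptoethanol shields mixed mouse motor neuron cultures from RSL3 despite antioxidant-free B27. Findings vary among labs, and her cells and inhibitor require their own check.

**How should she check?**
She should split one batch, replace the medium completely, and titrate ML162 with and without mercaptoethanol, diluting in the matching medium. Each arm needs vehicle, cell-free blanks and inhibitor plus 1 µM ferrostatin-1.

**Which medium should she adopt?**
Matching killing curves justify her usual one. If mercaptoethanol suppresses death and ferrostatin-1 rescues cells without it, she should omit it during exposure.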